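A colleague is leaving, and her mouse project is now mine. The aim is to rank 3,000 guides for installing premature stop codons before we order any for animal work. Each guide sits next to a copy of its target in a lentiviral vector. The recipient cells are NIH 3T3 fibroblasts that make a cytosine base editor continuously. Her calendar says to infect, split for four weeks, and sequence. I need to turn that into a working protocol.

I should build this around harvests on days 10, 14 and 17, confirm that editing is stable across them, and pool their reads.

Four weeks sounds safe because an edited base stays edited. But I am measuring a fraction of a growing population. If the editor slows growth, fibroblasts with little activity gain ground, so editing can sink and replicates can part ways from around week three. Carrying more cells won't stop selection. That explanation is unproven, and the dates come from K562 alone, so I need my own curve. I also won't assume that I must harvest in week one to avoid saturation, since editing can still be modest at two weeks.

1. I'll make two independent infections at about 800 cells per construct, or 2.4 million infected cells each. Extra pellets on days 3, 6, 21 and 27 will show the rise and any fall.
2. I'll require 100 reads per guide in every sample I compare.
3. For each day, I'll plot average C-to-T editing at protospacer positions 4–8, correlate the replicates at each position, and correlate the days with each other.
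4. The key decision is to take a run of days near peak editing where replicates and adjacent days agree. Once either editing or agreement drops, later days are out, because they would lower my estimates and add noise. If nothing drops, I keep them.
5. For each guide and position, I'll add up edited reads over that run and divide by the summed total reads, separately for each infection. Three pellets from one culture still make one replicate.
6. Before merging, I'll check correlation and mean squared differences, since well-correlated replicates can disagree at highly edited positions.
7. Lentiviral recombination uncouples guides from targets, so I'll sequence both together in an early pellet. Efficiency is then edited reads / (total reads × correctly paired fraction).

If time allows, I'll transiently transfect the editor into parental cells carrying the library and compare editing about three days later.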